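A capture assay is meant to measure how well engineered lactobacilli grab non-infectious virus particles by their envelope protein. Particles without that protein serve as the blank. Yet these cling unusually well by another route, probably through sugar-binding proteins on the bacteria, so subtracting them erases some real capture.

Fly neurobiologists meet a related difficulty when they block a neuron's synaptic release and count its branches. Their control, an inactivated blocking protein, can shift branching slightly the same way, possibly because some activity survives. Both baselines already contain part of the change being sought.

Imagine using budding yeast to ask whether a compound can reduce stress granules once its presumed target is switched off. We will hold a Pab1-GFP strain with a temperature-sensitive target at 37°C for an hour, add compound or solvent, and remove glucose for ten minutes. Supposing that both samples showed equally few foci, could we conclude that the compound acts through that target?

The heated solvent sample is our blank, and its low count need not come from losing the target. If heat has already removed most of the response, even a compound acting elsewhere would have little left to remove. We could be assigning it the wrong mechanism.

Sixty minutes at 37°C can inhibit starvation granules even in wild type, with chaperones one untested explanation. Repeat with about ten minutes in prewarmed 37°C medium, or try an hour at 33°C, and verify inactivation. Include shifted and unshifted wild type. If shifted wild type has few granules, cut the heat further without lengthening starvation.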